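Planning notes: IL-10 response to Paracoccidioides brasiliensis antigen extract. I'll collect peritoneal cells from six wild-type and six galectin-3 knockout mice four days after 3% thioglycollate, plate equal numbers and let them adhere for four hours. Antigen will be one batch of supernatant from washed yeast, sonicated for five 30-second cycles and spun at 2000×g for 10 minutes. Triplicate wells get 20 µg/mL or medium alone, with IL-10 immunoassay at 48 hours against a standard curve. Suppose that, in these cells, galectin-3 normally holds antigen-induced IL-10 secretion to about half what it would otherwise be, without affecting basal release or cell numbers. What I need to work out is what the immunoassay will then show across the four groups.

Antigen-stimulated knockout cells should give the most IL-10, with an induced response about twice that of stimulated wild-type cells. The two medium-only groups should be low and similar to each other, possibly near the detection limit.

If galectin-3 halves the induced secretion, removing it doubles that component. For illustration only, with a baseline of 30 pg/mL in both genotypes and an antigen-induced increase of 200 pg/mL in wild type, the stimulated wells would read about 230 and 430 pg/mL. The raw ratio therefore falls slightly below two, and approaches it as baseline becomes negligible.

Both genotypes receive the same extract at the same dose for the same time, and cell numbers are unaffected, so the 48-hour concentrations should reflect the difference in secretion. I'll read samples within the standard curve, average the triplicates and subtract each mouse's medium-only value, giving six independent responses per genotype. In the four-group analysis, this should appear as a genotype-by-antigen interaction, with the genotypes separating only after stimulation.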